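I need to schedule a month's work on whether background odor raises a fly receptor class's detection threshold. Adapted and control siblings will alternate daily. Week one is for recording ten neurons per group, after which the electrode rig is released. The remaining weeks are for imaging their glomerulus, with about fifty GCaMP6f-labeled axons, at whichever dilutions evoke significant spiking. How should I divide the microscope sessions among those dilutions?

Day-to-day drift would be most people's worry, but alternating siblings keeps it from favoring either group.

Before dividing anything, I notice that my list of conditions is inherited from a measurement of a few separate cells. A detection limit depends partly on how many independent sources are combined. With more of them, chance variation shrinks relative to their common response, and the limit falls.

Week one samples ten neurons per group, while a single imaged fly supplies fifty on every trial. I could spend three weeks replicating doses that all lie above the terminal threshold and never locate it.

Dilutions that fail on the electrode therefore need microscope time too. Terminals can respond detectably there, probably owing to pooling. For a plausible 1 Hz increase against a 4 Hz standard deviation, d′ = Δr√N/σ gives 0.25 for one cell and about 1.8 for fifty. Shared and optical noise will reduce that, and there is no established size for the threshold shift.

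I'll use the first sessions to step below the spike threshold until whole-glomerulus responses match solvent. Then I'll book about eight flies per group, concentrating repeats around that boundary and averaging within animals. I'll also retain some electrode time to complete both spike dose-response curves. Adaptation can reduce firing while sparing terminal calcium, so I need those curves beside the images before deciding whether sensitivity changed.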